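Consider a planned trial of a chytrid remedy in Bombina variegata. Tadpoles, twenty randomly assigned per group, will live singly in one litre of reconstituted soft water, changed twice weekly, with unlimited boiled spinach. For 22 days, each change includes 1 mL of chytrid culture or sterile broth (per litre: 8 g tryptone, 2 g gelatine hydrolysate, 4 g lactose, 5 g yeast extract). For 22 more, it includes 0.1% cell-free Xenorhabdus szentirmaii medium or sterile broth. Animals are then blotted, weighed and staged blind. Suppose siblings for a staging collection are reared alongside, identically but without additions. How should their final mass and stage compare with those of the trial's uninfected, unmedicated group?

A thousandfold dilution is usually treated as negligible, a habit that suits simple solvents and animals that cannot feed on their surroundings. Here the vehicle is a microbial growth medium, and Bombina tadpoles graze biofilm and take in suspended particles.

The broth contains 19 g of solids per litre, so each change adds 19 mg. About thirteen changes deliver roughly 250 mg per animal. In nonsterile water, three or four days is ample for this to become bacteria and surface film. At a rough conversion of one third, that yields 80 mg of microbial dry matter, against a tadpole dry mass of perhaps a few tens of milligrams. Even partial harvesting would be nutritionally significant.

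Unlimited spinach would make this irrelevant only if spinach already supported maximal growth. Boiled leaf is a narrow diet for an omnivorous grazer, whereas microbes provide readily eaten protein, vitamins and other nutrients, and reconstituted water otherwise offers little. The opposite risk is fouling through oxygen demand and ammonia. However, roughly 2 mg of added nitrogen per litre, regularly removed and mostly ionised if converted to ammonia in near-neutral water, is less likely to outweigh the food benefit.

The siblings without additions will therefore probably be lighter and less advanced than the uninfected, unmedicated group, which receives broth for all 44 days. The size of the gap needs measuring. They should receive the same broth if they are to serve as an age-matched reference. Remedy effects should be judged against the broth controls, with a randomised no-addition group to reveal the broth's own contribution.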